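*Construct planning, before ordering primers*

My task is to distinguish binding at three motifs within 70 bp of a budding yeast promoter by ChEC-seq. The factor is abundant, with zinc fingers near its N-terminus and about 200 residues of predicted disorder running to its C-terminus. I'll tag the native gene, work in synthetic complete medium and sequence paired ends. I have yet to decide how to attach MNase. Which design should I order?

Too little protein for a decent signal is the common fear, but this factor is plentiful.

The part to weigh is the stretch of natural chain that would lie between the bound domain and my probe. When flexible segments are joined end to end, they behave as one tether. Editing a small piece barely changes how far the tip wanders, even if that piece is the only one labelled "linker" on the map.

At the C-terminus, cutting 33 residues down to eight would take my tether from roughly 233 to 208. I'd expect much the same spread, and might wrongly treat the cuts as more precise. The disorder is only predicted, too. If that region really folds and holds the end away from DNA, I could lose cleavage. That is probably what happens to Rap1, which has no detectable cutting with the short C-terminal linker. Abf1 and Reb1 tolerate it, but are no sharper.

So I won't shorten anything. I'll order the established linker of about 33 residues, triple FLAG intact, with MNase residues 83–231, and tag each terminus in a separate strain. The end beside the fingers may give a more useful pattern, but I'll have to see. Both strains must show calcium-dependent smearing by about 2.5 minutes. Then I'll compare their profiles at isolated, oriented motifs, choose the clearer, and mutate my three sites individually to assign the cuts.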